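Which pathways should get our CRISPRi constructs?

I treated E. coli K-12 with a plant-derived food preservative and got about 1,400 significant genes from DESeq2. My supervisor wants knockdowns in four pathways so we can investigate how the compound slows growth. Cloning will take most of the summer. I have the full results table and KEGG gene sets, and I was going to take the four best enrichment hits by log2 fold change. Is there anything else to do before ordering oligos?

**Best answer**

Yes, rescore the genes against how much they normally move. Some E. coli genes swing enormously under almost any disturbance, while many essential and metabolic genes barely budge. This is transcriptional plasticity (TP), and your log2 fold changes (LFC) partly reflect it. You could spend the summer on general stress responders and miss a constrained pathway that moved remarkably far. DESeq2 shrinkage won't fix that, since it deals with replicate noise.

1. Download a large E. coli count compendium, ideally 600 to 900 samples. Diverse conditions are essential, and your own replicates cannot substitute.
2. Discard genes below 150 bp, apply TMM normalization, and convert to RPKM. Remove genes unexpressed in more than 1% of samples or in the bottom 1% for Shannon diversity, plus samples with more than 5% of genes unexpressed.
3. Get each gene's mean and SD of log2(RPKM + 1). Run LOESS of SD on mean (span 0.7, degree 1). Add the average fitted SD to each residual to get TP.
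4. Take your genes with a TP value and adjusted P < 0.05. Run LOESS of log10|LFC| on log10(TP) (span 0.5, degree 1), once for upregulated genes and once for downregulated ones.
5. Compute sign(LFC) × (10^e + 10^m), using the gene's residual e and its direction's mean fitted value m.
6. Sort from high to low and run preranked GSEA. Repeat with those genes' original LFC, and mark pathways gained, lost, or consistent at adjusted P < 0.1.

TP should have a positive Spearman correlation with |LFC| and almost none with absolute score. Revisit the span if a trend survives, and skip the correction if there was none initially.

Draw your candidates from the consistent and gained pathways. Lost ones may be responding, but only as much as their plasticity predicts. Whether this beats Wald ranking is untested, so show your supervisor both, and check gained hits independently before cloning.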